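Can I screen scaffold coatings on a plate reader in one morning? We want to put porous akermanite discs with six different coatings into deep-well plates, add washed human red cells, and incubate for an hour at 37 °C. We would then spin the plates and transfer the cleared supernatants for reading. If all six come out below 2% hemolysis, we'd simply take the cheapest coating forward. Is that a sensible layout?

Add a second plate and leave it for 24 hours. Akermanite scaffolds that tie at one hour can range from almost no lysis to about a third of the cells a day later, depending on coating. Reading in wells won't make an early tie more informative.

Load both plates identically, in triplicate, giving each its own cell-free scaffold blanks, untreated negatives and water-lysed positives. Read A541 − A700 and subtract the blank. Within each plate, percent hemolysis is 100 × (sample − negative)/(positive − negative). Report both plates, and shortlist coatings from the 24-hour one before considering price.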